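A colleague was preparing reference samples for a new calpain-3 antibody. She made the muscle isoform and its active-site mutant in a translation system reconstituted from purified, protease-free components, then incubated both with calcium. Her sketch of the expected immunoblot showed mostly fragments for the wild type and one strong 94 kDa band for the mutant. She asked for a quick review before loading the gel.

Her prediction is sound. An active-site mutation removes only self-cleavage, so a mutant can still be fragmented when other proteases are present, and splicing may also alter autolysis. That matters for the variant hMp84 in melanoma cells, where wild type and mutant give similar lanes. Her reactions, however, contain no other protease, and she is using the muscle isoform, whose rapid autolysis is well established. Removing self-cleavage should therefore leave the mutant largely intact. She should load the gel as planned and use the mutant as her full-length reference.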